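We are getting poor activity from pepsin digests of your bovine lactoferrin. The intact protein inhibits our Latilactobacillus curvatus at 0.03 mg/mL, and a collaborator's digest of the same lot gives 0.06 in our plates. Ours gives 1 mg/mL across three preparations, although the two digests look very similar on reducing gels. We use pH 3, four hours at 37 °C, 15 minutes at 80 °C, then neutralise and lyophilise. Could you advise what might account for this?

We would first suspect the 15 minutes at 80 °C, which can weaken a lactoferrin digest enough to explain your gap. Lactoferricin tolerates heat, but a crude digest may depend on other fragments that do not, although the mechanism is uncertain. Reducing gels can miss aggregation and differences in small peptides and disulfide-linked fragments. In order, we would check these:

- Skip the heat and gradually stir in 1 M NaOH to a stable pH 8.0, which inactivates pepsin, then lyophilise the whole digest. Ask how your collaborator stops theirs.
- Active peptides may precipitate on neutralisation. If you spin or filter, redissolve the solids in dilute acetic acid and test them.
- Digestion may differ. Match your collaborator's pepsin source and units, hold the pH at 3, and sample from 30 minutes onwards.

The quickest test is to split one digest into heated and unheated halves at matched final pH and salt, assaying each before and after clarification and drying, with matched blanks. A repeatable MIC difference of fourfold or more points to heat. Dose by starting protein, since salt adds weight. If all remain weak, borrow your collaborator's pepsin and compare both digests by HPLC.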